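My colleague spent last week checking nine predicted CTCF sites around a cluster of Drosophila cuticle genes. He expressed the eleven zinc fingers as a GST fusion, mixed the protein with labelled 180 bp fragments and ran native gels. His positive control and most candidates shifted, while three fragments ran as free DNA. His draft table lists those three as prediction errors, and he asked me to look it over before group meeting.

The isolated zinc fingers of Drosophila CTCF can leave a probe unshifted even though the complete protein binds it. Those three entries should therefore read "inconclusive". His positive control shows only that the fragment can bind that particular site. Whether such misses reflect absent residues or poorer folding is unsettled, and there is no reliable figure for their frequency, so he must retest the probes.

I recommend cloning the entire coding sequence behind GST. E. coli makes enough active protein for this purpose. After confirming an intact fusion, with a calculated mass near 120 kDa, he should titrate it around 0.2 µg per reaction, alongside GST alone, a known site and an unrelated probe. A cold 3.5% native polyacrylamide gel will separate the large complexes.

If the controls are clean, any fragment that now shifts counts as bound, whatever the fingers did. He can mutate its motif if specificity is doubtful. A fragment earns a negative entry only by staying free throughout a full-length titration that shifts the known site.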